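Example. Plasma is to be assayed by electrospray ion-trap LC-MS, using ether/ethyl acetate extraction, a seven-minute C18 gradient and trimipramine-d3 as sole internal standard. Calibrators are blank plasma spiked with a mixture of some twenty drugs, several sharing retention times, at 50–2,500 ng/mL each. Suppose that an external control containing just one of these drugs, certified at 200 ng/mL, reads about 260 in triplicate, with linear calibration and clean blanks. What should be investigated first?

If the control really contains 200 ng/mL, my calibrators are giving about 23% less relative response per nominal nanogram than it does. Clean blanks and a straight line cannot exclude an error shared by all the calibrators, so I work backwards to how they differ from the control.

They contain some twenty drugs, whereas the control contains one. Co-eluting drugs compete for electrospray charge, and trimipramine-d3 corrects this only if it suffers equally. Suppressed calibrators would make a lone drug read high, and blanks would reveal nothing. However, competition strong enough to cost 23% at 200 ng/mL should bend the curve by 2,500. A good correlation coefficient can conceal that, particularly if the internal standard also falls at higher levels, so I would inspect residuals and raw areas.

A weak stock would give the same bias with perfect linearity. Weighing a hydrochloride as free base typically explains only about 10–15%, but a heavier salt or degradation could explain it all. Different recovery from the control's matrix is also possible, though less compelling if both are ordinary plasma.

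I would therefore investigate the mixed calibrators first, by spiking this drug alone at 200 ng/mL, from the same stock into the same plasma, and running it beside the mixture. If it reads about 260, the companion drugs are responsible, and I need separate calibration groups, better separation or a matching labelled standard. If it reads 200, I would check an independent stock, then the control matrix. Truly flat residuals would favour the stock, but this comparison is needed to decide.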